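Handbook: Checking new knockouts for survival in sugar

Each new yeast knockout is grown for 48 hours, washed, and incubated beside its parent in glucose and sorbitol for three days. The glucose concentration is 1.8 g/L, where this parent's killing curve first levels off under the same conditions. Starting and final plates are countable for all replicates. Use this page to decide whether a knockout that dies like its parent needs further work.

The usual approach compares strains at one glucose concentration, which can miss rescue when that concentration greatly exceeds what full killing needs. Ours, 10 mM, sits at the start of the plateau, so proceed normally.

1. Divide final by starting viable counts to correct for unequal inocula.
2. Calculate log10(knockout survival / parent survival) with a confidence interval, because nonsignificance alone can conceal modest protection.
3. If the interval excludes a worthwhile effect, record "no protection detected at 10 mM" and move on. There is no excess glucose to justify retesting lower.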